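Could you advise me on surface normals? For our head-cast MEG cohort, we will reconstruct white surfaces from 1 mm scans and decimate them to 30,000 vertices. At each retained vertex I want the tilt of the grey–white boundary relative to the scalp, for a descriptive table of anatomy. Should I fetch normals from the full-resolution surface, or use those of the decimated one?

You would be sharpening a description of a single boundary, which can be wasted work if that boundary only represents something else, or if the result passes through a measurement too blunt to show the change. Both probably apply in MEG inversion. There, restored white normals move about 10°, short of the roughly 15° detectable, and better fit comes from white-to-pial link vectors, about 25° away.

Your table, though, concerns the boundary itself, and its angles come straight from the mesh. No sensor has to detect the correction, and no assumption about cortical columns enters. Distortion from decimation would simply be error in your entries. So fetch the full-resolution normal at each retained vertex and calculate the tilt from that.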